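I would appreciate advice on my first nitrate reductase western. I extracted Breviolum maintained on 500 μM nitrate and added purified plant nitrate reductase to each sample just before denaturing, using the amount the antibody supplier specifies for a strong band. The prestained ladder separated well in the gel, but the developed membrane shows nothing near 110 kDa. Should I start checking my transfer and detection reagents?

Yes, troubleshoot the blot. An empty lane can be normal when its only source of nitrate reductase is Symbiodiniaceae growing steadily on nitrate, because those cells may contain very little. Your lanes also received a readily detectable amount of purified enzyme, so the cultures' nitrogen history cannot explain the missing signal.

Stain the membrane for total protein to check transfer near 110 kDa. Then verify the primary antibody dilution, secondary antibody compatibility and detection substrate. Rerun with a fresh aliquot of the standard in its own lane.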